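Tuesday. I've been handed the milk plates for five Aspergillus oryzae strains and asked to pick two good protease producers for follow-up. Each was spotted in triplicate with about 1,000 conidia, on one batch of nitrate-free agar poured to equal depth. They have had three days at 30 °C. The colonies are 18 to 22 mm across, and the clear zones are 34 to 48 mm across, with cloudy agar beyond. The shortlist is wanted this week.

A hasty ranking would mislabel a good producer as weak if its mycelium had covered the agar it cleared. That happens when a colony advances about as fast as its digestion front, leaving a sliver of halo or none. In that case I would follow the three warm days with seven at 4 °C, stopping growth while the enzyme carried on.

Is that happening here? Even the smallest clear zone, 34 mm, is well outside the largest colony, 22 mm. Every strain therefore has at least 6 mm of exposed halo. No clearing front is hidden, so a week of refrigeration is unnecessary.

I'll measure today. For each plate I'll record colony diameter C, clearing diameter H and halo width, (H − C)/2, then compare the strain means against the scatter among replicates. The two with the widest halos go forward, with any near tie flagged. Plates are only a rough screen, so the follow-up should assay supernatants at the pH and temperature we intend to use.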